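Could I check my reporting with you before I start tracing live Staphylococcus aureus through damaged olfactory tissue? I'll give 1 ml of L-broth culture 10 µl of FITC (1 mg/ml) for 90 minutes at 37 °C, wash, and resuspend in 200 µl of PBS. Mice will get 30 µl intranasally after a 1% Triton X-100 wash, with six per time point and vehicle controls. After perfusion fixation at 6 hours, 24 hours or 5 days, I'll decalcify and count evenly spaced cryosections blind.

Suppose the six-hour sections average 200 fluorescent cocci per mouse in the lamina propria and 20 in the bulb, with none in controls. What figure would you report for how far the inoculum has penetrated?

The obvious reading is that the inoculum has crossed the epithelium and reached the bulb by six hours, with about a tenth as many cocci there as in the lamina propria. Blank controls and blind counting support that.

What would undo it is if FITC had killed the bacteria, leaving you tracing dead particles. But 10 µl of 1 mg/ml into 1 ml is only about 10 µg/ml, and the broth's amino acids and peptides will consume some of the reactive dye. That's mild labelling, and S. aureus tolerates considerably more, so I'd expect a live inoculum. Division will dilute the label, but a few doublings at most should leave it visible at six hours.

So the straightforward reading holds. I'd report penetration as far as the olfactory bulb by six hours, with means of 20 labelled cocci per mouse there and 200 in the lamina propria in the sampled sections, giving the spread across the six mice. The bulb accounts for about 9% of the cocci counted at those two sites.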